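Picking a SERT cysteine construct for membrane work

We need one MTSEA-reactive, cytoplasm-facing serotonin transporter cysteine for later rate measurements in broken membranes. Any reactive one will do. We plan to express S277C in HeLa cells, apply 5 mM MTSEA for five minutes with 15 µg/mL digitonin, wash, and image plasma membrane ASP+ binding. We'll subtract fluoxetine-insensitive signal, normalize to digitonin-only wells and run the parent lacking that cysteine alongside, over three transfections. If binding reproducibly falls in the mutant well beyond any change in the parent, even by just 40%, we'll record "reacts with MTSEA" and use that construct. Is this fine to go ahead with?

What matters is whether anything other than modification of Cys277 could give you a reproducible, mutant-specific loss of binding, since a positive result is all you intend to act on.

Native cysteines are the first candidate. SERT has some that react with MTSEA, and 5 mM is a generous dose. However, the parent carries the same ones and gets the same treatment, so their contribution shows up there. The mutation could conceivably expose a native cysteine by shifting the conformation, but position 277 lines the cytoplasmic permeation pathway, and direct reaction with the introduced thiol is much the simpler explanation. If the parent lost nearly all its binding, you would get an obviously uninformative result and wouldn't be misled.

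Next is the readout. ASP+ also accumulates in mitochondria, and permeabilization collapses the gradients that drive transport, so whole-cell fluorescence would be hard to interpret. You are imaging the plasma membrane, subtracting fluoxetine-insensitive signal and normalizing to wells that also received digitonin, which deals with both. Washing removes free reagent before the dye arrives, and any general damage from MTSEA should affect the parent too.

MTSEA can cross membranes as the neutral amine, and digitonin opens them anyway, so this experiment cannot establish which side the cysteine faces. You aren't asking it to, though. The location comes from the transporter's structure, and your broken membranes will also allow access from the cytoplasmic side.

Finally, a 40% drop might reflect incomplete labelling, or complete labelling that only partly impairs binding. One high dose cannot distinguish those or supply a rate constant. That would matter if you were ranking positions or calling one unreactive, but either explanation supports "reacts with MTSEA", and the later rate measurements will establish the useful concentration range and plateau.

Yes, go ahead as written. I'm confident that a consistent loss beyond the parent's across three transfections would justify that label and your choice of S277C for the membrane work.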